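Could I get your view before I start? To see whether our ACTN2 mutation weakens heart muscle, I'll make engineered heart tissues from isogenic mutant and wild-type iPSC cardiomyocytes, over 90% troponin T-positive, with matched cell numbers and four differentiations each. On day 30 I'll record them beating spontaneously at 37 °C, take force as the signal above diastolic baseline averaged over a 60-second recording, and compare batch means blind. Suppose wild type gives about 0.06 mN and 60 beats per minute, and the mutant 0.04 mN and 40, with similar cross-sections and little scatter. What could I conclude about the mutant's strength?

I would start with what the handling does to these tissues. Matrix, medium, posts and temperature can all affect force and rate, but both lines share them, and cell numbers, purity and cross-sections are comparable. Nothing given suggests that they would cost the mutant a third of its force. The step that does treat the lines differently is letting them choose their own rates.

Rate can change the strength of each twitch through calcium loading. However, immature engineered tissues usually have a fairly flat force–frequency relationship, so I would not expect 40 versus 60 beats per minute to explain a loss this large by that route.

The averaging is a bigger problem. If I average the signal above baseline over the whole minute, I include all the pauses between beats. That mean equals the area under one twitch multiplied by the beating rate, so fewer identical twitches give a smaller number. For wild type, 0.06 mN over 60 seconds divided among 60 beats is 0.06 mN·s per beat. For the mutant, 0.04 mN over 60 seconds divided among 40 beats is also 0.06 mN·s. The rate accounts for the entire difference, and the small scatter only shows that it does so consistently.

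I could therefore conclude that the mutant beats more slowly, with the same force–time integral per beat, but I would have no evidence that it is weaker. Equal areas could still conceal a lower, longer twitch, so I would reanalyse the traces for peak amplitude above baseline and for contraction and relaxation times. I would then pace both lines at a common rate above their spontaneous ones, such as 1.5 Hz, confirming that they follow every stimulus. A lower peak force per cross-section under those conditions would support weakness.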